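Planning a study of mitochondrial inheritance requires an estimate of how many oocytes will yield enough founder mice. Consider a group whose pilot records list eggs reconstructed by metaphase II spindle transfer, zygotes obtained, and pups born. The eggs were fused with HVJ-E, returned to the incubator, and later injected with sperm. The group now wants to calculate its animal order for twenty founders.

A mature mouse oocyte can resume meiosis without being fertilized. Spindle aspiration and HVJ-E fusion can both provoke this, and a recovery interval gives it time to proceed. A budget based on such a pilot may therefore spend animals on avoidable losses.

Repeat the pilot with injection preceding reconstruction. Deliver sperm into the intact recipient, avoiding the spindle, and continue without a break into 2.5 µM cytochalasin B for 5–10 minutes. Remove the resident spindle. Treat half the donor karyoplast with HVJ-E for 40–60 seconds, hold it against the recipient membrane for 3–5 minutes, and wash the fused egg thoroughly.

Let F be the proportion of reconstructed eggs that form two pronuclei and a second polar body. With this sequence, F can approach the value for sperm injection alone. If B is suitable founders per normal zygote, the study needs 20 ÷ (F × B) reconstructions.

Because the advantage is inconsistent across laboratories, measure F under both sequences, on the same days and at matched oocyte age, before ordering animals.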